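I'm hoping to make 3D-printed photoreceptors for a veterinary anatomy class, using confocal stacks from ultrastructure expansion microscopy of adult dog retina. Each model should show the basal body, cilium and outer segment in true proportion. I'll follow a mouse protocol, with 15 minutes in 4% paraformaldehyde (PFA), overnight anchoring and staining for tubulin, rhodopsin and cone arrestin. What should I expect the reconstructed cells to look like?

Faithful proportions require every part of an object to withstand processing, and your method allows very little time for strengthening it beforehand. When that step is inherited from a different specimen, it may be enough for rigid elements and too little for pliable ones. The result is accurate in some places and misshapen in others, with the accurate parts lending credibility to the rest.

Expect well-formed basal bodies and cilia, topped by outer segments that are lumpy, swollen or in pieces. Their piles of membrane probably aren't stabilised sufficiently in 15 minutes. Your printer would reproduce those defects, and students would learn them as canine anatomy.

For better models, remove the cornea, lens and vitreous and fix the eyecup much longer: 3 hours in 4% PFA, then 24 hours in 2% PFA. Both rod and cone outer segments keep their form better. You should still obtain about fourfold enlargement, with comparable cilium widths and ciliary proteins in their usual places. Use unfrozen punches, since cryosections show mild outer segment damage, and leave the SDS denaturation at 90 minutes and 95°C. Before choosing cells to print, compare their rhodopsin or cone arrestin outlines with those in an unexpanded section.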